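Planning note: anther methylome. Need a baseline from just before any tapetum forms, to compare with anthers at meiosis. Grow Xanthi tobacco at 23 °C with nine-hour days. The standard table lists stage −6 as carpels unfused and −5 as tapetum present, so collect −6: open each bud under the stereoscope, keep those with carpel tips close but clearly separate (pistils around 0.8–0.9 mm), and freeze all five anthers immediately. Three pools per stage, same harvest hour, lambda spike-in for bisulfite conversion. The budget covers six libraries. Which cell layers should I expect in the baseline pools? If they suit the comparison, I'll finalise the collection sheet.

A pistil of 0.8–0.9 mm implies anthers some hundreds of micrometres across, each with thousands of cells or more. At roughly ten picograms of DNA per tobacco nucleus, five anthers should contain hundreds of nanograms, so modest pools will supply the libraries. Lambda covers conversion, and the fixed harvest hour covers daily variation.

Time is much tighter. How far is an anther without a tapetum from one with it? Only a round or two of division in the parietal cells separates them, and the four lobes need not divide together. The baseline sits just one table entry before that event, leaving almost no margin.

Can the carpels time it that finely? Their fusion happens in a different organ, and nothing requires the anther wall to wait for it. Cultivar, temperature and day length could shift one relative to the other, and the note doesn't establish that the table fits Xanthi under nine-hour days. Choosing tips that are already close also selects the oldest unfused buds, those most likely to have crossed the boundary.

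I would therefore expect epidermis, sporogenous cells, parietal layers and developing connective and vascular tissue, but the parietal layers may already include young endothecium, middle layer and tapetum.

Would a little tapetum matter? As a minority of cells, it might barely move bulk methylation, so sequencing would not reveal the mistake. Yet any changes accompanying its formation would already be under way in the supposed baseline. All three pools would share that error, taking up half the library budget, whereas sectioning costs several days.

Before finalising the sheet, section a few buds per size from these plants, spanning pistils of about 0.4 to 1.0 mm, and record anther length and wall layers. If the 0.8–0.9 mm buds lack a tapetal layer in every lobe, collect as planned. If any show one, move the baseline to the largest size class that consistently lacks it, and put that class's anther length on the sheet as the criterion.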